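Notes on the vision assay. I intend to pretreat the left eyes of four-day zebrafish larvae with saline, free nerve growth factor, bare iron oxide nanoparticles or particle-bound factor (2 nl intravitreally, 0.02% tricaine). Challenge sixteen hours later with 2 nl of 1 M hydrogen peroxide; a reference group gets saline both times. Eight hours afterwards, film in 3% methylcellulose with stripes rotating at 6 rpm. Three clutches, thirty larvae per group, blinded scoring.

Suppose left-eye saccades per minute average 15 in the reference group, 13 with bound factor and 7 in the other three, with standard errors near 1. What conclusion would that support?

Two punctures in such a small eye could impair vision or movement, and particles could add to that. However, your reference larvae have the same punctures, volumes and anaesthesia and still make 15 saccades per minute, so handling cannot explain the fall to 7. The bound-factor eyes also contain particles and reach 13, which leaves little room for serious particle damage. Bare particles matching saline after challenge likewise argues against the carrier providing the protection.

The untreated right eye deserves a thought, because if it sees the stripes it can drive some movement of the left. That could supply part of the residual 7, so I wouldn't read that value as half of normal vision. It applies to every group, though, and would tend to compress the differences. It is unlikely to create a gain of 6 in just one.

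Your result would support the conclusion that pretreatment with particle-bound nerve growth factor preserves much of the optokinetic response eight hours after peroxide injury, while free factor and bare particles give no detectable protection at these doses and timings. The gain is about four times the standard error of the difference and amounts to roughly three quarters of the deficit. The remaining gap between 13 and 15 is within noise, although that doesn't establish complete protection. Longer retention or better stability of the bound factor would be a plausible explanation, but this assay doesn't test the mechanism or show how long the benefit lasts.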